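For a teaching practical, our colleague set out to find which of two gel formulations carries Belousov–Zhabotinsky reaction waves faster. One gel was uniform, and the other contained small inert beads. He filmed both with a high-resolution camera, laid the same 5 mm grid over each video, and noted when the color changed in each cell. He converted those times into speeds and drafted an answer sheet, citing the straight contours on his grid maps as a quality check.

The answer sheet is premature. Fronts may curl around beads within a grid cell, where differently oriented timing gradients partly cancel. That both raises apparent speed and straightens contours, so his quality check cannot exclude the error. The bead gel could gain more and appear faster despite being locally slower.

He should bin both videos progressively from native pixels to 5 mm, extract color-change times T anew at each level, and graph 1/|∇T| against spacing. A winner must stay ahead toward fine resolution. If the lines cross, the answer depends on scale.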